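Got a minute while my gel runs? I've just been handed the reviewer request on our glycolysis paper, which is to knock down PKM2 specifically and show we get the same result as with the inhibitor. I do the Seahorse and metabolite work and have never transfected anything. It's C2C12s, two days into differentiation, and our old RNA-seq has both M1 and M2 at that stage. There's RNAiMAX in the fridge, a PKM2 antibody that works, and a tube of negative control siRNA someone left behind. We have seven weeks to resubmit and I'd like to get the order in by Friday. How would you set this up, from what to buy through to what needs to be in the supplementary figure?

Order four separate siRNAs against mouse Pkm exon 10 (M2 only, whereas standard pools also hit M1), fresh matched negative control, Opti-MEM, a PKM1-specific antibody and qPCR primers for M1, M2 and total Pkm.

Pilot in 12-well plates with 10 and 30 nM siRNA and 3 µL RNAiMAX per well. Transfect a day before differentiation, then blot and run qPCR on day two, aiming for 70% knockdown or better. If it's weak, transfect again at the medium switch. Even M2-only siRNAs may raise or lower M1, so measure both for each and favour those changing M1 much less than M2.

Take the best two into three independent experiments by week five, reverse transfecting directly in Seahorse plates and normalising to protein. Include each siRNA with and without inhibitor, since knockdown should blunt an on-target drug effect.

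The supplement needs quantified PKM2 and PKM1 blots, qPCR and the M2/M1 ratio for each siRNA, myogenin to show comparable differentiation, your Seahorse and key metabolite results beside the inhibitor's, and the siRNA sequences.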